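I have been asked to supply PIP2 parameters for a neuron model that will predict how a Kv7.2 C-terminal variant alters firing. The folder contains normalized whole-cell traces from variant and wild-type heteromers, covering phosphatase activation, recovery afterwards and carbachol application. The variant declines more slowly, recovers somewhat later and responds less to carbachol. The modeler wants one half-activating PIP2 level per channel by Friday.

The natural first move is to lower the variant's half-activating level to match its slow decline. That would give the model more resting M-current. But sluggish lipid exchange might protect a channel from both treatments even though it needs more PIP2, and then I would predict the wrong change in excitability. Taking a ratio of decay and recovery rates can preserve the same error.

I need amplitudes first. I will request current densities at +40 mV with and without PIP5K to raise PIP2, at fixed channel DNA and subunit ratio, plus surface labeling. For each heteromer I will divide mean density with kinase by mean density without, then bootstrap the difference.

Low basal current, normal surface expression and a larger gain that restores wild-type density would mean modeling a higher PIP2 requirement. Healthy basal current with a smaller gain would support a lower one. Decay and recovery get their own parameters.

Such reversals are thinly documented, and an actual concentration needs diC8-PIP2 curves from excised patches. For Friday, I will mark affinity as unresolved.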